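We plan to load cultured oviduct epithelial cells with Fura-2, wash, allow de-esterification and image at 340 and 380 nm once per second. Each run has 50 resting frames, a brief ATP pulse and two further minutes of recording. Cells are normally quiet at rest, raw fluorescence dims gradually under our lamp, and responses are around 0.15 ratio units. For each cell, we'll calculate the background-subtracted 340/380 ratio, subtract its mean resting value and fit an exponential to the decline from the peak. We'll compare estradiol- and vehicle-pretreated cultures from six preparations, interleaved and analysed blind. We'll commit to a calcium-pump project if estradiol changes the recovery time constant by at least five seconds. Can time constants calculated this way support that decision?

The comparison depends on each trace decaying towards the baseline you subtract, so the question is what else could move it. ATP can trigger continued calcium entry, but a brief pulse limits that, and it would be part of the real recovery. Fura-2 buffers calcium and slows the decline, but with matched, interleaved loading that should be largely shared between groups. Vehicle effects are covered by your control.

The lamp, however, is altering the dye as well as exciting it. Dimming cancels in a ratio only if both channels fall by the same proportion. Fura-2 need not behave that way, because its bound and free forms can bleach differently and its photoproducts can remain fluorescent while responding poorly to calcium. Quiet cells can therefore have a drifting ratio. Subtracting the resting mean removes the offset but leaves that slope, which the exponential will absorb as faster or slower recovery.

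Could that be large enough to matter? For a fit decaying to zero, a small baseline error changes the time constant fractionally by about four times the error divided by the response amplitude. With your 0.15 response and an illustrative 30-second recovery, an error of just 0.006 gives about five seconds. A free plateau would absorb a constant error, but not a continuing slope.

Interleaving and blinding would not fully protect you. The bias depends on response size and recovery speed, so even identical drift could create or mask a difference if estradiol changes the peak. Your ratio drift is unmeasured, but it could plausibly rival your decision threshold.

I would therefore not commit on time constants calculated this way. Fit the trend in each cell's 50 resting ratios and subtract its extrapolation before fitting the recovery. Because that projects 50 seconds across two further minutes, include full-length runs with a buffer pulse in both groups to establish the drift's shape and confirm that corrected traces stay flat. Then apply your five-second criterion to the corrected differences across the six preparations.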